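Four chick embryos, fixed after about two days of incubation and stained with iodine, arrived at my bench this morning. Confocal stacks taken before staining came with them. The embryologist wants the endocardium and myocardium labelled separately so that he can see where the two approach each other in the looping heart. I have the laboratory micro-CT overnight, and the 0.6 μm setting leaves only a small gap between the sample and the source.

The endocardium is just one cell thick, and it will face radiant heat all night. If it warps, a firm mount and realigned projections will not bring it back, so I need to keep that heat off it.

I will let each embryo set in barely melted cocoa butter in a straw about 4 mm across, which keeps it supported and moist. Around that go a few layers of reflective Mylar, which absorb little of the beam. I will secure them away from the imaged area and make sure nothing brushes the source during a turn. Once the mount settles, two views at one angle, minutes apart, should match. Otherwise I will use more layers or a wider gap.

How much the film helps is not well established, so I will ask for an extra embryo to scan covered and then uncovered.

I expect no crystal texture from the butter, so my labels will start from simple thresholds. Histology will confirm the layers, and the confocal stacks will show whether shrinkage has altered their spacing.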